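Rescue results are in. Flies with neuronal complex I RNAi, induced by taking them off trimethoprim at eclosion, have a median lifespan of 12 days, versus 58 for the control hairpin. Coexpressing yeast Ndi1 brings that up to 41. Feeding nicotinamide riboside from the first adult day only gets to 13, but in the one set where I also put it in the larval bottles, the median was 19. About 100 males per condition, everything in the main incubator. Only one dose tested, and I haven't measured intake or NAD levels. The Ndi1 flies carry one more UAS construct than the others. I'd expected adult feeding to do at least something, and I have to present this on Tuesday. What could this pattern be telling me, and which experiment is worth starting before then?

My best guess is that damage begins before eclosion. If your incubator is at 25°C, trimethoprim-stabilized Gal80 may only partly repress the RNAi during development, leaving adult nicotinamide riboside (NR) too late to help. Alternatively, sick adults may eat too little, or larval NR may improve their reserves. NR could also be inherently limited, because it enlarges the NAD pool, whereas Ndi1 restores NADH oxidation and electron flow.

1. Start with the timing check, which could be done by Tuesday. From existing trimethoprim bottles, compare day 1 climbing against the control hairpin. An immediate deficit suggests leak, even with normal eclosion. You can add head qPCR on late pupae and newly eclosed adults, including day 5 induced flies as a positive control. A negative won't exclude leak, since other tissues dilute the signal.

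2. Start crosses on 1 mM trimethoprim at 18°C, allowing three weeks, and move new adults to plain food at 25°C. Cooling can tighten repression, depending on the driver, so recheck climbing. Persistent leak would argue for switching to Gal80ts.

3. If you have spare flies, measure blue dye intake and head NAD with and without NR. Poor intake or unchanged NAD would justify a dose series.

4. Set up crosses replacing Ndi1 with UAS-GFP to test Gal4 dilution. Later, repeat NR as larval only, adult only, both and neither, using independent bottles reared at 18°C.

On Tuesday, present Ndi1 as a strong rescue awaiting its dilution control, adult NR as showing no clear benefit at one dose, and 19 days as a single observation. Describe induction as withdrawal at eclosion, with onset unverified.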